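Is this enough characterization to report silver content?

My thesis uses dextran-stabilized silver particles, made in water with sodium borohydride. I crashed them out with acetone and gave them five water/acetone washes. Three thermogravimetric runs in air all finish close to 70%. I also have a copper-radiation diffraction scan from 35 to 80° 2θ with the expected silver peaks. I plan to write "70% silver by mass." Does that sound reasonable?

**Accepted answer:** Repeatable residues and good silver peaks can come from either clean particles or a mixture of particles and salt. Your borohydride ended up as borate, which can dissolve in the water of each wash and come out again with the acetone. Since sodium borate outlasts the dextran on heating, all three runs could be high by the same amount. For now you can claim "no more than 70%."

Your scan also skips the most useful region. Start it near 5° and look for borate reflections below silver's 38° peak. The salt may reach a fifth or so of the crystalline mass, although support for that figure is limited. Even an empty region would leave amorphous borate possible.

For the thesis value, dissolve an accurately weighed sample in nitric acid, boil off the nitrogen oxides in a hood, cool, and titrate with standard thiocyanate using iron(III) indicator. The silver fraction is moles of thiocyanate × 107.87 / sample mass in grams. If it is clearly under 0.70, follow up with sodium and boron measurements.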